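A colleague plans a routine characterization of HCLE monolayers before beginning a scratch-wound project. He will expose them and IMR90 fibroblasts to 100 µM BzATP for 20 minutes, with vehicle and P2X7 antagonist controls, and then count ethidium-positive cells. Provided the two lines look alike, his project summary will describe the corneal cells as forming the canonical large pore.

He should duplicate the whole layout with TO-PRO-3 in place of ethidium. The pore he wants to claim should admit both dyes, and in these monolayers they disagree. Under his conditions, ethidium labels a similar share of HCLE cells and fibroblasts, whereas the larger TO-PRO-3 labels most fibroblasts and is undetectable in attached HCLE cells. His antagonist control ties uptake to P2X7 but says nothing about pore size.

He should also record all 20 minutes, at 37°C and 5% CO2, and note when staining first appears. Ethidium uptake begins later in HCLE, which a final count conceals. Cells lifting off the sheet must be omitted because they do stain with TO-PRO-3.

A usable run needs antagonist-sensitive entry of each dye into IMR90. Only the same result in HCLE would support his proposed wording, and a blank TO-PRO-3 well would not prove that the pore is missing. With the expected outcome, his summary should read, "Attached cells took up ethidium without detectable TO-PRO-3 entry during 20 minutes in 100 µM BzATP."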